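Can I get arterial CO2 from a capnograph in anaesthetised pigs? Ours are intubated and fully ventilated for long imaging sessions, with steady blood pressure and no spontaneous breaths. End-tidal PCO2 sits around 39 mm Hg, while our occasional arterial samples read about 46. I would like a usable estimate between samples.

Best answer: Try holding end-inspiration for 10 seconds, then read PCO2 at the end of the first exhalation, allowing it 4 seconds. Treating your gap as fixed dead-space dilution would predict that this breath stays low too. However, the pause probably lets alveolar gas mix and approach venous PCO2, while the long expiration empties slow units. In adult humans, even with non-severe acute respiratory distress syndrome, the average gap disappears: expect 1–2 mm Hg above arterial, with a standard deviation around 3. Pigs may differ, so check against blood drawn just before holding.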